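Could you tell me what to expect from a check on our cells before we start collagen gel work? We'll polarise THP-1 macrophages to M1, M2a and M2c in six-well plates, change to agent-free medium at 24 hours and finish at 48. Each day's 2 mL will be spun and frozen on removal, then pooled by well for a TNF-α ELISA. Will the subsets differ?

A medium change partway through a triggered response always makes me ask where the first portion goes. A brief output is missed if it ends before collection begins. In stimulated monkey blood cells, for instance, interferon released before secretion is blocked escapes staining, so a short response can look absent.

M1 cells also release their TNF-α early, and discarding the first day's medium can make the subsets look alike, both in assays and on gels. But that requires an uncollected interval, and you have none. Your pool contains the first day's output, diluted only twofold.

Expect far more TNF-α from M1 than from M2a or M2c, and run the ELISA as planned.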